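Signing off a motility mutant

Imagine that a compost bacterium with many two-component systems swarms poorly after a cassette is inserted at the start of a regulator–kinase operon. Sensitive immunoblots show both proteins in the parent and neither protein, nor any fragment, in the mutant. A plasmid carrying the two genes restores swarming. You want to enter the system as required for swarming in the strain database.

The blots show that both proteins are gone. A single insertion can mislead when it leaves one partner behind, but this one leaves neither, so a separate double mutant is unnecessary.

1. File the blots, because they establish loss of the whole system.
2. Compare the rescued strain with an empty-vector control, to exclude an effect of the plasmid itself. Keep selection on to prevent plasmid loss.
3. Record diameters before the plates fill, so that differences remain visible.

With rescue confirmed, enter the system as required under the tested conditions.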